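Supplying something makes little difference when it is already there, however much it matters. Immunologists meet this when they feed a human protein to dendritic cells and ask whether a T cell receptor responds more strongly. A receptor that truly recognizes the protein may show little increase, probably because unfed cells already display fragments of their own copy. The control has, in effect, been treated.

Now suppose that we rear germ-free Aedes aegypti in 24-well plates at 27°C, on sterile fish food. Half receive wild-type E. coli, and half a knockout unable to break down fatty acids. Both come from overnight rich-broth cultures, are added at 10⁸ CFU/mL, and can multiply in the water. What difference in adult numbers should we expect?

Ask whether our deprived group is really deprived, because otherwise the contrast collapses. The knockout wells are our unfed dendritic cells. They lack a pathway, but contain an enormous meal of well-nourished bacteria, which probably provides what that pathway would have contributed. So we may see no difference at all, and wrongly call fatty acid breakdown irrelevant.

Start both strains at about 10³ CFU/mL instead, making them grow on the larval diet. With such knockouts, a third to a half of the larvae can then fail to reach adulthood. Count bacteria in the water and in washed larvae to exclude poor growth or colonization, and retain the heavy dose to test for rescue.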